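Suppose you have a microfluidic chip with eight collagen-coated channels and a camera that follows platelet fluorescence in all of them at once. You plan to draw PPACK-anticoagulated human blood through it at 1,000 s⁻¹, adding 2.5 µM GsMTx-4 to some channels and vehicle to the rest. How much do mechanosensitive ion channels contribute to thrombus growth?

Your two conditions may overstate that contribution. In washed platelets, GsMTx-4 also removes about 40% of the calcium response through the ATP-gated channel P2X1. It presumably does likewise in whole blood, where P2X1 helps thrombi grow. So divide each donor's blood four ways across the chip: vehicle, 2.5 µM GsMTx-4, the P2X1 antagonist NF449 at 1 µM, and both drugs. Read the peptide's total effect from GsMTx-4 against vehicle. Read its action beyond P2X1 from both drugs against NF449 alone. Report the two reductions, each with its denominator.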